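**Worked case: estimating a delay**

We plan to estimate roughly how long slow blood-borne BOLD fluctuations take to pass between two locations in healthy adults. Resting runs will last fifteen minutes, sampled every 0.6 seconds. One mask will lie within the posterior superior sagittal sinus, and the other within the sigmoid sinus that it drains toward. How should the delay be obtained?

Reading delay as travel is risky when the endpoints generate their own responses, since a slower response imitates a longer journey. Cortical lags most likely reflect such hemodynamic timing more than blood arrival, and can recur with synchronous triggers and within networks despite global regression. Findings are mixed, so cortical work warrants a synchronous-stimulus check.

These masks, however, contain no responding cortex. They sample one drainage route, along which transport really does add delay, so the usual method applies. Average each mask, filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and cross-correlate. Confirm that the peak exceeds an autocorrelation-adjusted null, and report its shift as the approximate venous transit delay.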